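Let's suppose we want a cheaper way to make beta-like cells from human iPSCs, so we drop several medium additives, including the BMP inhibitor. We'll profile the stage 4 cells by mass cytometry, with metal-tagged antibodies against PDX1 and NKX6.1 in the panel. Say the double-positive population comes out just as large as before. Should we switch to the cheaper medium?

The missing BMP inhibitor is what should catch your eye. In at least one protocol, its absence contributes to intestinal CDX2 appearing in NKX6.1+ progenitors, and those progenitors give very few beta-like cells. Our two markers would never tell us.

So give CDX2 a channel, and run definitive endoderm as the negative control. Take the cells positive for all three and divide by all the PDX1+/NKX6.1+ cells. Why that denominator? Because a productive culture can have CDX2 too, mostly outside its NKX6.1+ population.

Nobody has established a passing value, so we also induce sister wells, read NEUROD1 and NKX2.2 on the third day, and follow others to C-peptide. If induction falters and overlap is high, we add Noggin at 50 ng/mL through stages 2, 3 and 4. We keep a Noggin-free culture beside it, because lines and protocols respond differently. If induction falters with low overlap, we turn to the induction recipe. And we switch only to a medium that gives us enough C-peptide+/NKX6.1+ cells.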